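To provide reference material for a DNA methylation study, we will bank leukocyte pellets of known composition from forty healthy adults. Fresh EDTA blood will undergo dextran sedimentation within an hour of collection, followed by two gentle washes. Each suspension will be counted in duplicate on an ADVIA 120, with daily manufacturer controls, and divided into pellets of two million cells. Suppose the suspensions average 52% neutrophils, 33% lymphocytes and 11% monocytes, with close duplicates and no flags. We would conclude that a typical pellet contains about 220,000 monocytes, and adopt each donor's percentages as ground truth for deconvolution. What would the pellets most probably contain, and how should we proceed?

Would a haematologist accept these counts? Most would, since the blood is fresh, the controls pass and the duplicates agree. But duplicates only show precision, and the controls do not mimic washed leukocytes. So could the differential be consistently wrong?

The monocyte figure makes me pause. Healthy adults usually average about 6 to 8%. One donor at 11% is unremarkable, but a mean of 11% across forty needs explaining.

Could the enrichment be real? Some neutrophils may be lost with the red cells or in clumps. Yet monocytes are sticky too, and washing tends to lose them. Neutrophil loss should also raise lymphocytes and monocytes in proportion. Here lymphocytes look nearly ordinary, while monocytes are up by half or more. Ageing is a poor explanation with processing inside an hour.

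How does the ADVIA 120 recognise a monocyte? It uses size and peroxidase staining, with chemistry designed for whole blood. Monocytes sit next to neutrophils, on the weaker staining side. Dextran exposure and washing can activate neutrophils and release some peroxidase, and removing plasma may alter how they fix and stain. A small fraction could then drift into the monocyte region without triggering a flag. Moving just four or five percentage points back gives about 57% neutrophils and 6 to 7% monocytes. That is a very ordinary differential, so misclassification fits better than selective enrichment.

Would the total count suffer? Probably little, because mislabelled cells are still counted.

I therefore expect a typical pellet to hold roughly 130,000 monocytes, 1.1 to 1.2 million neutrophils and 660,000 lymphocytes. I am moderately confident of the direction and less sure of the size. Keep the ADVIA for total counts, but take each donor's reference percentages from flow cytometry of the final suspension, using CD45, CD14, CD66b and lymphocyte markers. Do this before pelleting, because you cannot recover that measurement from frozen pellets.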